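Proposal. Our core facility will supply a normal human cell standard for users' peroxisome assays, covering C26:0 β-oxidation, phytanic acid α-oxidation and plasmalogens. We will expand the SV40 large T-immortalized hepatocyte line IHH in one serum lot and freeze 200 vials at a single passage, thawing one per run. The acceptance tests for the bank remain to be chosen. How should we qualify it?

Review. Drift during culture is the usual objection, but a single-passage bank answers it. The harder demand is that one material be normal in three respects. Functions with different requirements need separate proof, and a standard that is weak in one makes the same weakness in a sample look acceptable.

IHH should be assumed to fail two of your three. It lacks PEX7, so enzymes with peroxisomal targeting signal 2 (PTS2) remain cytosolic, and α-oxidation and plasmalogens are markedly reduced. Catalase staining and β-oxidation would reveal nothing amiss, and users could have deficient cells declared normal.

I recommend banking control skin fibroblasts. Before freezing, require punctate staining for both catalase and thiolase, which tests the two import routes separately. Require cleaved thiolase and alkyl-DHAP synthase on immunoblots, since precursors alone indicate failed import. Then measure both oxidation rates, and the ratio of C16:0 dimethylacetal to its methyl ester. HepG2 can provide a liver standard for α-oxidation, but its plasmalogens are sometimes very low, so offer it for that assay only if your stock proves comparable to fibroblasts in the same run.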